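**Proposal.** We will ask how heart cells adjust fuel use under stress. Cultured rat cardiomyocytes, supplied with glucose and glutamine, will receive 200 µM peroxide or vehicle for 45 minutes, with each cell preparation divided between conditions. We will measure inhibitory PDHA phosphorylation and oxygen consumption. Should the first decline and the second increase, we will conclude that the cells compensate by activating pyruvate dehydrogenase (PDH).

**Review.** Variation between primary preparations would be the standard objection, but dividing each between conditions meets it.

The weakness is that the conclusion concerns work done, while the evidence concerns things that usually accompany it. Such evidence stays reassuring when an unobserved requirement fails. In virology, batches of protective interfering particles can look equally plentiful yet differ widely in protection, probably because particles missing the active genome segment still get counted.

Here, dephosphorylated complexes would be scored as working regardless of damage to other subunits, and oxygen consumed on any fuel would be credited to pyruvate. An impairment could be presented as an adaptation.

In human cell lines, peroxide can inhibit PDH despite dephosphorylation by reversibly oxidising three cysteines in DLAT, while glutamine use increases respiration. Independent results are mixed, and for rat heart cells at this dose it is only a suspicion. To settle it, measure protein-normalised PDH activity in mitochondria isolated with phosphatase inhibitors, screening buffers for reductants. Record respiration with and without glutaminase blockade. To detect DLAT oxidation, block free thiols with N-ethylmaleimide, reduce with DTT, label with PEG-maleimide, and blot for DTT-dependent shifts, removing excess reagent between steps. Claim activation only if the measured activity rises.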